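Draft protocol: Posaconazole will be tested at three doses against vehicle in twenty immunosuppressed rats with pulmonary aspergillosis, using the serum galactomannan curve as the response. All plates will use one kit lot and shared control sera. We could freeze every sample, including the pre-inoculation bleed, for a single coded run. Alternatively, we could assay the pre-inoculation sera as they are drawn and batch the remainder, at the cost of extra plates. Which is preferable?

Comments: Most readers will worry about variation between runs, but the common lot and shared controls let you keep that in check.

The options really differ in whether you learn a subject's starting state while you can still act on it. If an outcome signal is sometimes high before the experiment begins, those subjects cannot show a clear response. Late discovery leaves a choice between a biased analysis and a smaller one.

Among rabbits, some uninfected animals have galactomannan indices that are high and stay high. Nobody has established why, and I don't know that your rats do the same. If they do, they would look like posaconazole failures, so you would underrate the drug or lose much of a five-animal group. Subtracting their baselines would be unreliable, because high background can mask change.

Take the second option, which should show whether the suspicion applies, and make allocation depend on it:

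1. Write down an eligibility cutoff, beginning with an index of 0.5 and checking it against uninfected rats.
2. Add a small bleed during acclimatisation, within blood-volume limits, and assay it promptly.
3. Retest positives on fresh serum and replace persistent ones. If a fraction p fails, expect to screen 20/(1 − p) rats.
4. Repeat within a day before inoculation, and randomise only after reading the results.
5. Freeze and code all later samples for the final run.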